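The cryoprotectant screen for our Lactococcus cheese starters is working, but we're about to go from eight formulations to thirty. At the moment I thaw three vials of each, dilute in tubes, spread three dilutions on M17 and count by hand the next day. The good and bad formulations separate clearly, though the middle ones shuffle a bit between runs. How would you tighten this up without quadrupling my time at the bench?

I'd switch to 96-well dilutions and spot plating with a multichannel pipette.

- Dilute 20 µL into 180 µL, changing tips each step. Spot 10 µL in triplicate on well-dried square M17 plates, photograph them and count spots with roughly 3 to 30 colonies.
- Keep three vials, but freeze each from an independent culture on a different day, with all thirty formulations in every run.
- Calculate survival against prefreeze counts, and include a reference formulation to reveal drift.
- Standardize harvest phase, thawing and vortexing, since variable chain breakage changes Lactococcus counts. Randomize freezer positions.

Check spots against spread plates once before switching. Freeze-injured cells may form colonies late, so recount those spread plates daily until counts level off, and read the screen later if some formulations gain proportionally more. Treat the shuffling middle formulations as ties, and take the best five or so into a milk acidification test, since survival doesn't guarantee starter activity.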